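When S0859 changes the firing of cultured neurons, it is tempting to credit its advertised targets, the bicarbonate transporters. But the drug can also abolish responses to GABA, an inhibitory transmitter, and that alone could explain the change. Any blocker with a second action can mislead in this way.

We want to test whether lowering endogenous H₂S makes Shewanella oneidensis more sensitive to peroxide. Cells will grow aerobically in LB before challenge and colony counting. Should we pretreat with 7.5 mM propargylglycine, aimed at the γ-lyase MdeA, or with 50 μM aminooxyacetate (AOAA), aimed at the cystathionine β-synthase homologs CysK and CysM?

Both options infer a biological role from a drug, so any other process it reaches will be folded into the conclusion. Sulfide consumption is the counterpart of GABA signalling here. CysK and CysM are cysteine synthases, which remove sulfide and use the cofactor AOAA attacks. Cells labelled "depleted" would release extra H₂S, and the survival result could be read backwards.

Choose propargylglycine, which strongly lowers release in this system. AOAA raises it, as does deleting cysK, so the drug probably blocks that sink. Verify depletion by methylene blue, normalized to cell density, just before the challenge. Then corroborate any survival difference with an mdeA deletion and its complemented strain.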